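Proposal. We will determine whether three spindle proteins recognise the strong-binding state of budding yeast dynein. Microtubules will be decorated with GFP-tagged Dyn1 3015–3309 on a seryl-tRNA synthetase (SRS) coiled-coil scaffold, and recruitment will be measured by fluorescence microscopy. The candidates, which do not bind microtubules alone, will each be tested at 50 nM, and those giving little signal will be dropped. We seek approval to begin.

Review. Direct binding to the lattice would ordinarily confound this assay, but these candidates have none.

My reservation is that a fragment's endpoints are being trusted to deliver a conformation. In a coiled-coil fusion, a few residues can offset one helix against the other and reshape the domain that they carry.

The proposed fragment behaves as the weak 89:82 register. It binds microtubules about ninefold less tightly than a stalkless graft, and can recruit less partner even at matched occupancy. A real interactor could therefore be dropped.

I recommend approval once the construct is changed. Join Dyn1 3097–3220 directly to SRS's helices and confirm a Kd near 1 µM. For candidates that may contact the stalk, use 3019–3309 (85:82), cross-linked through K3077C/A3250C and kept non-reducing. Plot recruitment against microtubule-bound fusion, since equal inputs will decorate unequally, and retain 3015–3309 only as the weak comparison.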